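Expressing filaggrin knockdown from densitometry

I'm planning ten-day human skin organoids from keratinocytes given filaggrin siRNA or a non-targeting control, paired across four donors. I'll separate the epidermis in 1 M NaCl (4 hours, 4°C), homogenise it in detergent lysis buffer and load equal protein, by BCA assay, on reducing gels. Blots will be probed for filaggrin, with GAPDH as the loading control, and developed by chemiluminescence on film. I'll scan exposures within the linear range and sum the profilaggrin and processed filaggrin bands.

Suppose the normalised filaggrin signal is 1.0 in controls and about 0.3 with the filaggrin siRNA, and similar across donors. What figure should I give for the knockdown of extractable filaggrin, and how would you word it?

A fall from 1.0 to 0.3 corresponds to a 70% reduction, provided the signal tracks the same protein pool in both groups. The first consideration is extraction. Profilaggrin is packed into poorly soluble keratohyalin granules, and some mature filaggrin is retained in cornified cells, so detergent buffer will not recover everything. This could make the change in total tissue filaggrin differ from the measured change. However, the claim concerns extractable filaggrin, and both groups receive the same extraction, so it stands.

A second possibility is that profilaggrin is cleaved or lost during the salt separation. Four hours at 4°C allows little proteolysis, and the salt acts mainly at the dermal junction, leaving the epidermal sheet largely intact. Summing precursor and processed bands also limits the effect of conversion between them. Any proportional loss shared by both groups cancels, whereas producing this result artificially would require roughly threefold poorer recovery from the knockdown tissue, which is unlikely.

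Normalisation could also shift if knockdown changes the balance of living and cornified layers, since GAPDH comes mainly from living cells. With equal protein loaded and exposures in the linear range, a shift large enough to explain the result would be obvious as consistently stronger GAPDH bands. A modest shift of 20% would move the estimate by only about six percentage points.

The figure to report is therefore approximately 70%, calculated against each donor's own control and then averaged. Suitable wording would be: “In day-10 organoids, filaggrin siRNA reduced detergent-extractable epidermal filaggrin (profilaggrin plus processed forms, normalised to GAPDH) by approximately 70% relative to donor-matched non-targeting controls, as estimated by immunoblot densitometry (n = 4 donors).” The four individual values or their standard deviation should accompany it.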